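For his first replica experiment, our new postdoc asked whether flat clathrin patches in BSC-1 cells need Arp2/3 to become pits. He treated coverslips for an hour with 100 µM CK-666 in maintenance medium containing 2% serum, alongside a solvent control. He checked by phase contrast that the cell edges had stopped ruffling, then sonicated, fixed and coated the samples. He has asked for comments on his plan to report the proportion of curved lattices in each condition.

The treatment needs changing before those proportions can answer his question. Although 2% serum sounds low, it lies within the 2–10% range in which much branched actin withstands CK-666. Quiet edges do not demonstrate that networks have gone from the lattices, so he risks underrating Arp2/3. At 0.1% serum, the drug leaves just a few small networks. That contrast is qualitative, and he can check it by comparing his present images with a repeat done as follows.

1. Give attached cells about 18 hours in DMEM containing 0.1% fetal bovine serum.
2. Change to L-15 containing 0.1% serum and 200 µM CK-666, and incubate for 4 hours at 37°C with no added CO₂. These durations work, but they are not proven minimums.
3. Carry a 0.2% DMSO group through both low-serum steps, and maintain another group in 10% serum. Flat lattices become somewhat bigger and more numerous from starvation alone, so judge the drug against starved cells.
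4. Plunge each coverslip into ice-cold 100 mM PIPES-KOH (pH 6.9), 1 mM MgCl₂, 1 mM EGTA and 2 µM phalloidin. Unroof with a one-second pulse and fix without delay in 2% glutaraldehyde. A warm rinse in complete medium could restore branching in 30 seconds.
5. For each condition, record the share of lattices in contact with branched actin in the micrographs. It should be a minority after treatment, while controls retain their networks. Unbranched filaments do not count. If branching remains frequent, he cannot interpret a lack of effect.
6. Tally flat, domed and spherical lattices and measure their areas. The expected shift is toward more and larger flat ones, and he should confirm any enlargement by fluorescence in intact cells.

He should also watch for rods, probably of actin and cofilin, which may signal stress. If cells detach, he can drop the overnight starvation and try 100 µM for 4 hours in 0.1% serum. If higher serum proves indispensable, he should report partial inhibition.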